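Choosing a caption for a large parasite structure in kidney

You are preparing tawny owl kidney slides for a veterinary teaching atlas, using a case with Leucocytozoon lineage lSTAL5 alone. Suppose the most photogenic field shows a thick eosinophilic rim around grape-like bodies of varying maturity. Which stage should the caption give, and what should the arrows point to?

Possible problem: "Megalomeront capsule" could mislabel a vessel wall surrounding apparent meronts. This occurs with lSTAL5, although the kidney evidence amounts to one actin-stained cluster.

Check: Search further levels for a central body, the enlarged host nucleus. Stain the adjacent section for smooth muscle actin, ignoring nearby capillaries. Look for lining cells, erythrocytes or branches.

Action: Caption it "megalomeront" if one enlarged cell contains a central body. With none, an actin-positive wall or encircling layer plus vascular features warrants "intravascular cluster consistent with meronts." Otherwise, use a descriptive caption without a stage.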